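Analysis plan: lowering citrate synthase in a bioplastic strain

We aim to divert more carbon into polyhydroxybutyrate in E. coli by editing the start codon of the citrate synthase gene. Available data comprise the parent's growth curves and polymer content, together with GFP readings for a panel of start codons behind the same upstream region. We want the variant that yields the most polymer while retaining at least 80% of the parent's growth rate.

Each GFP reading arises from a codon acting together with the surrounding mRNA, including GFP's coding region. On citrate synthase, strengths may differ severalfold and change rank despite the shared upstream DNA, so those readings will not determine our candidates.

We will instead randomize all three bases of the synthase's start and screen about 100 clones against the parent. Those meeting the growth requirement will be ranked by polymer yield, whatever their codon. The leaders will be sequenced, reconstructed and assayed again. We will report reduced expression only where protein measurements show it.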